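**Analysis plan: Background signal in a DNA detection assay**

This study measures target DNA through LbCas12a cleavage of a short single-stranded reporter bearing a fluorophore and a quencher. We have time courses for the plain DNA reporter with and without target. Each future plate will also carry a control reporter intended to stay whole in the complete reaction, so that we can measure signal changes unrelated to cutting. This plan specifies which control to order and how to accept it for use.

The control should carry locked nucleic acid (LNA) at every nucleotide. The customary alternatives, full 2′-O-methyl or full phosphorothioate modification, are still cut by activated LbCas12a. Their fluorescence rises less than that of DNA, but counting that rise as background would subtract real activity and could suggest contamination where there is none. We will also exclude partly substituted LNA designs, which slow cleavage or steer it to particular sites. A poor one can be about half cut within a couple of hours.

The evidence for this choice is limited and laboratories disagree, so we will qualify the control as follows.

1. We will activate the enzyme strongly, using 50 nM LbCas12a, 50 nM guide and 20 nM target at 37 °C.
2. We will read the candidate and plain DNA reporters at 200 nM in separate wells, each with and without target, for longer than the assay lasts.
3. We will calculate the cleaved fraction as (F − F0)/(Fmax − F0). F is the signal with target, F0 is the same reporter without target, and Fmax is an equimolar, fully digested DNA reporter with matching labels.
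4. We will run a second time course with 500 nM reporter, stop aliquots at 65 °C for 10 minutes, and resolve them on a 20 percent polyacrylamide, 8 M urea gel.

Acceptance requires a cleaved fraction within noise of zero while plain DNA rises strongly, together with a persistent full-length band and no shorter products. If the DNA reporter fails to rise, the run says nothing about protection and will be repeated.

Any 2′-O-methyl or phosphorothioate reporter used will have its leak measured directly, because no general rate is available as a correction. We will repeat the qualification before moving to another Cas enzyme, a longer or structured strand, or crude extracts.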